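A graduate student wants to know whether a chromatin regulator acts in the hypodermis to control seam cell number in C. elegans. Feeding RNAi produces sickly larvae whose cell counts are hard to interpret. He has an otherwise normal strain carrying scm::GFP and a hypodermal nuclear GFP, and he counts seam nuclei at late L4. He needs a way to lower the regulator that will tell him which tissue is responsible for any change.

The design follows from the two ways silencing RNA can reach a seam cell: local transcription and import.

Local transcription depends on the promoter. Native dpy-7 has weak activity in dividing seam cells, a plausible though untested source of knockdown. He should therefore use dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis.

Import might seem inevitable, because the tissues touch and RNAi is systemic. Yet having a transport pathway does not mean that enough RNA travels through it. A hypodermal hairpin can strongly silence GFP locally without visibly dimming scm::GFP. He can thus keep his ordinary background and expect countable seam nuclei.

The transcript must fold back on itself, so the promoter is followed by an outron, a sense fragment, an intron spacer, the antisense fragment and the p10 3′UTR. Both arms come from one amplified exon fragment of a few hundred base pairs, lacking internal BpiI and Esp3I sites. A vector with an entry site for each enzyme and non-palindromic overhangs accepts both orientations in a single Golden Gate reaction.

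Fluorescence reveals where silencing occurs, so his first hairpin should target GFP, with a red co-marker identifying carriers. Recorded brightness also depends on exposure, which he must set per tissue on non-carrier siblings and hold constant. A saturated seam could conceal dimming. Since silencing differs among animals, he should classify each signal as absent, reduced or unchanged.

He can then target the regulator, compare L4 counts in carriers and non-carriers, and confirm that the larvae are healthy. The complementary seam driver, srf-3 intron 1 with minimal pes-10, needs its own validation because its confinement is only indirectly supported.

Seam sparing itself rests on qualitative evidence, and other labs' findings on spread are mixed. He should recheck each promoter, dose and stage. Neighbor dimming that disappears in sid-1 mutants indicates transport, while dimming that persists suggests leakage.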